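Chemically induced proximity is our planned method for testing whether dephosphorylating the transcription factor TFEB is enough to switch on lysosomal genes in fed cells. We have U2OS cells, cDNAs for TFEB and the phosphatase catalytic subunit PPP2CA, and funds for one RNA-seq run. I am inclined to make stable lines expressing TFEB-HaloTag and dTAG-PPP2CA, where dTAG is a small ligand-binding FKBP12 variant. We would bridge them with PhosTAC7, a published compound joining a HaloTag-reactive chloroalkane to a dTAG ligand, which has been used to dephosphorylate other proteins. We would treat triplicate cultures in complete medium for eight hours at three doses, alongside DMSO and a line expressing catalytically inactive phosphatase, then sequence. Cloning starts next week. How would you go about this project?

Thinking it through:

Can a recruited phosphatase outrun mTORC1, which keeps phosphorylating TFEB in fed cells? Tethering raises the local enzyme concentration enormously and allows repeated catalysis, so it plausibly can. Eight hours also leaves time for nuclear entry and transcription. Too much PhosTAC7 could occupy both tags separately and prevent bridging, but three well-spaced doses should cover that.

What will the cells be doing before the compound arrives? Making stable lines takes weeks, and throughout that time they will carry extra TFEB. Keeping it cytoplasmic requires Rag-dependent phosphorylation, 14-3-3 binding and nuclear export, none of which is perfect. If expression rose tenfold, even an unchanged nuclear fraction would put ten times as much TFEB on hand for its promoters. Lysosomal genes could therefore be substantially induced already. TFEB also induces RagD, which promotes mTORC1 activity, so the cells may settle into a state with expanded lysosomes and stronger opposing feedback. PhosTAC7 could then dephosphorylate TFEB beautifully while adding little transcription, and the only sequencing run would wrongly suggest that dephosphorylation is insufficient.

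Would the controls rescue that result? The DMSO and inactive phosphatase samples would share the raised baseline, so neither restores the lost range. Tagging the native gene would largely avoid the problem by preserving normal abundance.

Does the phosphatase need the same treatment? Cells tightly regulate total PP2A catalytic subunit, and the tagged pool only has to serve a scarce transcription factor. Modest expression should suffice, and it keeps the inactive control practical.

A knock-in commits us to one tag for months, however, and PhosTAC7's record is with other proteins. Will it transfer to TFEB? Here reasoning runs out, because the answer comes only from experiment, and the data so far are sparse. With TFEB-Halo, increasing doses of a chloroalkane bridge tend to make the band fainter without shifting it, so protein is lost with no detectable dephosphorylation. Why this happens is unresolved. We could end up sequencing cells that simply have less TFEB. The same phosphatase does work on TFEB when recruited through bromoTAG and dTAG by the noncovalent compound BDPIC.

My plan is to tag endogenous TFEB with bromoTAG and add active or inactive dTAG-PPP2CA at matched levels. I would pilot BDPIC around 100 nM, measuring TFEB abundance and phosphorylation separately, and proceed only if abundance holds while the shift requires both compound and active enzyme. A qPCR check against Torin1 would then show whether the genes have room to respond. I trust this pairing reasonably well, though the transcriptional effect may be small.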